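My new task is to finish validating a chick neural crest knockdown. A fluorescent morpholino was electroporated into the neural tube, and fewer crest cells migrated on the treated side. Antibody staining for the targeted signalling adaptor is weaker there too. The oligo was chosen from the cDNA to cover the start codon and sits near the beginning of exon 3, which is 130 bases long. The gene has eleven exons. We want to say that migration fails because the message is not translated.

Exon 3 is internal, so the oligo can bind the pre-mRNA and may cause skipping. Covering the start codon doesn't prevent that, and weaker staining can't distinguish the mechanisms. I'll verify the genomic boundaries first, since a target crossing a junction can cause intron retention with only about 12 contiguous bases paired. Support for that is limited, and some oligos leave splicing alone, so I have to look directly.

The key experiment is RT-PCR on dissected fluorescent tissue, using the dose that impaired migration. With primers in exons 2 and 4, skipping will shorten the product by 130 bases. Retention will add the intron's length, so long introns need an intronic primer too. I'll believe a larger band only if it withstands DNase, is absent without reverse transcriptase, and exceeds that in control-electroporated tissue.

I'll sequence altered products to check for a lost start codon or premature stops. Because abnormal RNA may decay, I'll also quantify normal message against a reference transcript. A non-overlapping morpholino and a look at paralogue splicing will come before we settle the wording.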